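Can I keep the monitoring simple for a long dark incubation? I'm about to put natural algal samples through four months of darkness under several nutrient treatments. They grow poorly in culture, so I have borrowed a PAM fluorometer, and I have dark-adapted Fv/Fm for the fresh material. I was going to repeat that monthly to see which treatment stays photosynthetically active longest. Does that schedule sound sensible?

The most useful change is to add a rapid light curve to every reading, starting today. In darkness, Fv/Fm can hold steady or even climb while electron transport fades, because it only measures potential efficiency. A respectable 0.5 could belong to an active sample or an inactive one. The two measures can separate within weeks, so sample weekly at first. How commonly this happens across algae is poorly known, and paired readings will tell you about yours.

After a fixed dark period of five minutes or longer, take Fv/Fm, then raise irradiance E in nine 20-second steps over a range that saturates fresh material. Record fluorescence before (F) and during (Fm′) a saturating pulse at each step, and compute rETR = 0.5 × E × (Fm′ − F)/Fm′. Where there is a response, fit rETR = E/(aE² + bE + c) and track rETRmax = 1/(b + 2√(ac)) against day zero.

Where there is none, verify the instrument on a filtered blank and active algae, and report "transport undetectable", which does not necessarily mean dead. Compare the treatments' photophysiology only on dates with measurable transport.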